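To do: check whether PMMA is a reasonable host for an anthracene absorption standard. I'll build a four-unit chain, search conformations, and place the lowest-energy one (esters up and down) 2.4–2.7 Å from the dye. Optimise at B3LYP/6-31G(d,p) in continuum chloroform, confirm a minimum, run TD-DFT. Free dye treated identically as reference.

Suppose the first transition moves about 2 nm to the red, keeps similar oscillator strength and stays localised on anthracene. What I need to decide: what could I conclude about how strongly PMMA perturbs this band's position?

Your single conformer is the first thing I would question, since a glass offers many ester arrangements. However, anthracene has no permanent dipole in either state and no strong hydrogen-bonding group, so reorienting nearby esters has little leverage. Your 2 nm is roughly 0.02 eV. Other arrangements might give a few nanometres and some broadening, but they would need several times that effect to change the picture, which is unlikely.

B3LYP also lacks dispersion attraction, so the chain may drift away during optimisation and understate the interaction. Check the final separation, and reoptimise with a D3 correction if contact has been lost. I would still expect a small shift, because esters offer anthracene no low-lying charge-transfer state.

Keep your reference in mind, too. Both calculations already include chloroform's polarisability, so the 2 nm is the extra effect of replacing some solvent with polymer. The shift from the gas phase would be larger, roughly 15 nm. Chloroform is nevertheless a fair stand-in for the bulk host, with a refractive index of about 1.45 against PMMA's 1.49.

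You can conclude that local contact with PMMA perturbs this band only weakly, leaving it an anthracene-centred transition of similar strength, probably within a few nanometres of its position in chloroform. That supports PMMA as a reasonable host. Treat the 2 nm as an indication of scale, and take the standard's assigned wavelength from a measured film, since the absolute TD-DFT error will exceed this shift.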